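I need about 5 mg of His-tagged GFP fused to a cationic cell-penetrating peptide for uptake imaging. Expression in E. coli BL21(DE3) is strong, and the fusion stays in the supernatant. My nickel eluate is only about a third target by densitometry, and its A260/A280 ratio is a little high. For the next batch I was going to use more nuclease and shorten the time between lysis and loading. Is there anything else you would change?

First, blot the flow-through and wash if you still have them. GFP carrying a cationic peptide often binds nickel weakly, perhaps through an obscured tag. Your eluate may look dirty because little target was retained, and removing nucleic acid may not fix that.

Next time, prepare lysate in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free inhibitors, and divide it. Give one half your nuclease protocol. To the other, still uncentrifuged, add sarkosyl to 0.2% and rotate slowly for 15–18 hours at room temperature. That treatment can markedly raise capture while leaving GFP fluorescent.

Clear it at 15,000 × g for 45 minutes at 4°C, and filter at 0.45 then 0.22 µm. After loading and washing, elute with a gradient ending at 500 mM imidazole and 0.2% sarkosyl. Dialyze extensively before the protein touches cells.

Whether this beats nuclease is untested, so judge the halves by milligrams eluted times fractional purity. Verify brightness per mole, size by dynamic light scattering, and an intact band before quantifying uptake.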